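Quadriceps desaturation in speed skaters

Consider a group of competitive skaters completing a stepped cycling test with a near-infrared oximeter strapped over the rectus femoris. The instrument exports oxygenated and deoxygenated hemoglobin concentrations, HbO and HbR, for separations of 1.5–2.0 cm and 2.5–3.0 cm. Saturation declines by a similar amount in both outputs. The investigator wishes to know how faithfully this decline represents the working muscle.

The light crosses two coverings that behave differently. Skin pigment mainly shifts the intercept of log amplitude against distance, leaving the slope, and hence saturation, almost unchanged. Fat contributes its own, steadier signal at both separations. Two matching outputs can therefore both understate the decline, even in lean skaters.

The most informative evidence comes from differences between people. Measure each skater's adipose thickness where the oximeter sat. For each output, compute HbT = HbO + HbR and SmO2 = 100 × HbO/HbT. Take the decline from light pedalling to exhaustion, since starting to move may itself alter tissue geometry and blood flow. Plot and fit decline = a + b × thickness, giving a confidence interval for b. A negative b supports dilution unless sex or fitness accounts for it. A flat line across a narrow thickness range is inconclusive.

Next calculate 100 × (HbT_long − HbT_short)/HbT_short. Positive values suggest hemoglobin-poor fat above hemoglobin-rich muscle.

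Report thickness-dependent declines as probably attenuated. The supporting evidence is limited and correlational, and it provides no factor for recovering the true decline.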